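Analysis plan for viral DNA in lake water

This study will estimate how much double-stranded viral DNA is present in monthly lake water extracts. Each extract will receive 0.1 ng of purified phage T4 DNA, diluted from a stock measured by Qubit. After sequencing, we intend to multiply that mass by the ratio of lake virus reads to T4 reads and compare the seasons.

That calculation risks underestimating viral DNA severalfold. In defined phage pools, glucosylated, hydroxymethylated T4 collects about two to three and a half times its Qubit-assigned read share under single-stranded ligation. We will start by assuming a similar excess in lake extracts and check it with a second spike of 0.1 ng of lambda DNA.

All libraries will be made by single-stranded ligation. Multiple displacement amplification is excluded even for dilute samples, because it removes nearly all of T4's share and would grossly inflate the estimates.

Both spike stocks will be RNase-treated, cleaned and read by NanoDrop and Qubit. T4's NanoDrop-to-Qubit ratio, divided by lambda's, will give a tentative factor k. Equal spikes should then yield around k T4 reads per lambda read, with a twofold error possible. An excess of that order will not count as library failure.

Reported masses will rest on the ordinary genome, as 0.1 ng × lake virus reads ÷ lambda reads, and T4 will serve to monitor retention of modified DNA.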